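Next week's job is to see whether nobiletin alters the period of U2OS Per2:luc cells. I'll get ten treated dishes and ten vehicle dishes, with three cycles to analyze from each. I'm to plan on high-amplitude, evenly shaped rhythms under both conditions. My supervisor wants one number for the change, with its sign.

Nobiletin and three cycles bring MCF7 Bmal1:luc to mind, where the rhythm is weak and the period can look shorter by troughs but longer by falling crossings. With traces like that I'd test rhythmicity and compare estimators before naming a direction.

Mine will be strong and regular in both groups, though, and for those one estimator is enough. I'll fix the de-trending and fitting window now, fit a damped cosine to each dish, and hand over the treated-minus-vehicle difference with its confidence interval.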